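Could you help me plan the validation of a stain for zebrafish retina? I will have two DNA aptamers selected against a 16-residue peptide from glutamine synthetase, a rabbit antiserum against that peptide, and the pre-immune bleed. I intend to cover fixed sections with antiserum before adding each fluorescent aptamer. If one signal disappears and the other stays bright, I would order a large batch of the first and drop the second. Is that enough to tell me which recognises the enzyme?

Keep any aptamer that stays bright, and find out whether it binds peptide already held by your antibodies. Even on a peptide this short, a polyclonal serum can cover one aptamer's site and leave another's open, so your rule could cost you a real binder. Such binders are known to escape blocking with a PTEN peptide and rabbit antiserum in fixed mouse cerebellum, where an open site is the likely reason. For your retina, that is grounds to check.

1. Load protein A beads with the blocking antiserum, load a second batch with pre-immune serum, and wash both.
2. Split each batch. Incubate one half with 3 µM peptide and the other without for an hour, then wash three times.
3. Add 1 µM aptamer for an hour. If the other aptamer was blocked, run it separately as a negative control.
4. Wash three times, elute in 0.15 M NaOH, and neutralise with equimolar HCl.
5. Quantify replicates by real-time PCR against a standard curve, and divide copies with peptide by copies without.

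Enrichment confined to the immune beads removes the failed block as an objection. An open site can give around 20-fold, but that is not a pass mark. If nothing is enriched, confirm peptide capture and regard specificity as unsettled.

Next, pre-incubate 250 nM aptamer with 12.5 µM recombinant enzyme and stain with the whole mixture. The signal should fall, while an unrelated aptamer's should hold. Also perform an aptamer pull-down from retinal homogenate and blot for the enzyme with an antibody, including the unrelated control.

Neither test excludes additional targets, and soluble enzyme would soak up a cross-reactive aptamer too. Knockout retina is the stronger test if you can obtain it. Hold the large order until these results are in, and keep both candidates meanwhile.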